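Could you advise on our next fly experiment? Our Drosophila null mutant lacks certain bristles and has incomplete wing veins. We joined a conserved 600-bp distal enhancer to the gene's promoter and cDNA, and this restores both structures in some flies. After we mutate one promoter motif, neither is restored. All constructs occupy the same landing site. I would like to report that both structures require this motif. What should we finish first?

Rebuild the intact and mutated constructs with several kilobases of native DNA around that enhancer. Your 600-bp piece may barely suffice, so losing even a modest promoter input could abolish both outcomes. Keep the landing site, and score the fraction of flies rescued for bristles and veins separately. Interpret the mutation on whichever length, with the promoter intact, comes closest to wild type for both. If veins return despite the mutation, they can form without the motif. If both defects persist, edit the endogenous site before calling it essential.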